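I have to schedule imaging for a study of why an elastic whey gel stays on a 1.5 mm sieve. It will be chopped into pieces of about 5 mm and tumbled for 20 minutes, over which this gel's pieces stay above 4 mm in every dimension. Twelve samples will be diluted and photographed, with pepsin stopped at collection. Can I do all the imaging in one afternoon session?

Continued digestion in the queue would be the obvious objection, but the enzyme will already be stopped.

The schedule also relies on dispersed pieces standing in for what arrives at the mesh. That goes wrong when pieces small enough to pass join into something too large. Fine, sticky pH 3 whey mince probably behaves so, and its diluted images promise more passage than occurs.

For that error, the single pieces must be able to fit through. Mine will be more than twice the aperture throughout, so they're retained whether joined or separate, and dispersed images give the right explanation.

One session will do. I'll dilute each sample, lay its pieces out beside a scale, and photograph all twelve under the same lighting. Then I'll report equivalent diameters and the share of area in pieces above 1.5 mm.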